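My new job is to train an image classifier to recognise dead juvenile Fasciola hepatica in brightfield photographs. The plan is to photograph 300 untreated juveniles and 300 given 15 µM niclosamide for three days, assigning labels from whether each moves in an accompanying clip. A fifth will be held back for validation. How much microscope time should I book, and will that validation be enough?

Both training and validation would rely on a sign that falls short of the state I care about. If it can occur without that state, false positives enter both sets and agree with each other. Gene editors meet this when an independently driven fluorescent reporter marks cells as corrected although the needed protein is barely made, possibly through promoter interference. They have to stain for the protein.

My clips would likewise mark living, paralysed flukes as dead. The classifier might validate beautifully while learning only to recognise paralysis.

Complete immobility can coexist with days of survival, even at roughly a thousand times niclosamide's motility IC50. The clips therefore get motility labels only. I'll book a fluorescence session straight after photography, keeping animals in individual wells, and allow for three warm washes plus 20 minutes in the dark at 37°C with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL). Only red flukes without green get labelled dead. I'll pilot one plate first, and set the total booking from its stain-confirmed yield.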